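Copying a mixture of DNA favours some sequences, so others can look rare or absent. In gene-edited cells, for example, droplet single-cell sequencing can undercount long deletions, possibly because the shortened products are poorly recovered. Editing then reads lower than in bulk sequencing of the same population. Any inventory made through one selective step carries this risk.

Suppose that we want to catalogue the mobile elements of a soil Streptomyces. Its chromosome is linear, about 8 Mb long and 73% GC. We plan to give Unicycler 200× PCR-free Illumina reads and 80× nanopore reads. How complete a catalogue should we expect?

Here too, one sampling step governs the inventory, and whatever it neglects goes uncounted. Unicycler builds its graph from short reads, using long reads mainly to untangle it. At extreme GC, whole regions can drop out as the deletions do, probably through uneven library recovery. The catalogue may therefore run short, despite deep, PCR-free sequencing.

Other laboratories obtain nearly complete hybrids at 30–68% GC, so results are mixed and this strain needs checking. Assemble the long reads alone with Canu, polish with the short reads using Pilon, and align both assemblies at the nucleotide level. Call an element absent only when the long-read assembly and raw long reads both lack it.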